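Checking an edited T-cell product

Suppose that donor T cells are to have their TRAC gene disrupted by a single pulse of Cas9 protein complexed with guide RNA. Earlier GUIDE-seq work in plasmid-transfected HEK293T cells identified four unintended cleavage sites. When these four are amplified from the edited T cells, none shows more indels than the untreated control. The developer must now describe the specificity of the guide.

These data support a statement about four loci only. A cell line is an unreliable worst case, because tagging overlooks some rare breaks and the most vulnerable sites may differ in T cells. Before calling the guide specific, list the genomic sites with up to three mismatches in its 19 PAM-proximal bases and add the GUIDE-seq hits. Deep-sequence this entire set in T cells edited by the manufacturing protocol, alongside matched controls, and state the detection limit. How often prediction uncovers extra editing is poorly established, so measure it for each guide.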